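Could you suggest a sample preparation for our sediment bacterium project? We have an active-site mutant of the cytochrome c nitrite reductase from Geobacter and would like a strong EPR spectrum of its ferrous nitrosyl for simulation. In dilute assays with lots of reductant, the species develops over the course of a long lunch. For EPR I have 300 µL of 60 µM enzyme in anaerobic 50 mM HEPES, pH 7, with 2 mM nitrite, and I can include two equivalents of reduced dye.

Add about 30 equivalents of an NO donor once the dye has had 30 minutes to react. For your volume, use 27 µL of 20 mM DEANO in anaerobic dilute NaOH. Otherwise, NO loss can exhaust your reductant and cost over half the signal, whereas surplus NO forces rebinding. Leave the tube sealed another hour, then freeze anaerobically. The slow buildup probably reflects the proximal ligand letting go and pulling reduction forward. Your protein's timing may differ, so first check when a diluted mixture's heme spectrum settles after donor addition.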